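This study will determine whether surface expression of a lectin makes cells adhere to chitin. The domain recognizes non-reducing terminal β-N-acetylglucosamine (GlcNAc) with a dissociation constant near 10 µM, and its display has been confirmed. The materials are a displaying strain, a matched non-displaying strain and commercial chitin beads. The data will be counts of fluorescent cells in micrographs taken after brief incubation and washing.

The primary comparison will use beads partially digested with chitinase, with both strains also tested on untreated beads. Untreated beads alone could yield a false negative. Each chitin chain offers one suitable end, possibly buried, whereas avidity requires several within the contact area.

A pilot will explore the unvalidated range of 0.1–1 mg/mL mixed endo- and exochitinases, at pH 6 and 25 °C, for 15, 60 and 240 minutes. We will adopt the gentlest condition that preserves the beads and clearly distinguishes the strains. Beads will be washed thoroughly to remove competing sugars.

For each of the four combinations, we will calculate attached/(attached + free) across about ten comparable fields. This fraction describes only cells remaining after washing. Cell-to-cell clumping will not count as attachment.

Strong attachment confined to displaying cells on digested beads will support end-dependent adhesion, and competition with free GlcNAc will check specificity. A negative on untreated beads will not be read as lectin inactivity. End exposure will be reported as an inference, since these counts do not measure it.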